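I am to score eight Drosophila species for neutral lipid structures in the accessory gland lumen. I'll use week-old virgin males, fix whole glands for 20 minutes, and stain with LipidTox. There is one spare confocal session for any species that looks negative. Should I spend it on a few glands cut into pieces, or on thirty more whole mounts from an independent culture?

The dye goes on the outside, and what I'm scoring lies behind a wall. A reagent reports only on what it reaches, so the best-sealed specimen can pass for the emptiest. Sputum RNA preparations have a similar trouble: bacterial DNA survives the removal column, probably because it is shut inside unbroken cells.

My enclosure is the gland wall, which can exclude dye in one species while its relatives stain well. Thirty more males would bring the same wall thirty more times, and I could end up confidently reporting an evolutionary loss that never happened.

So I'll cut, and list every whole-mount negative as unknown meanwhile. The opened glands get LipidTox at 1:50 for an hour, beside an opened positive species to show that the structures survive handling. I'll confirm that secretion remains and image near the cut. I'll write "absent" only if the exposed contents stay dark, LysoTracker Deep Red is also negative, and differential interference contrast shows no comparable structures.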